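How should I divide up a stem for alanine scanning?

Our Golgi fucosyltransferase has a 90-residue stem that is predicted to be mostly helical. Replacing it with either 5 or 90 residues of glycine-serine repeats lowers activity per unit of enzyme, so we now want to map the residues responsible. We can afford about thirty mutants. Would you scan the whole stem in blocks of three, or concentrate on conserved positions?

The usual reasoning treats an equal-count linker as the length control and proceeds to mapping, but that control is flawed. Helices cover about 1.5 Å per residue against 3.5 Å for extended chains. One of your linkers may be too short and the other too long, leaving no essential residues to find.

Before buying mutants, order a 50-residue linker, which falls within 50–60% of your native count. That range is a thinly supported starting guess, so add 40 and 60 if you can. Run them with both existing constructs and wild type in knockout cells. Compare cellular fucosylation, Golgi versus endoplasmic reticulum localization, and lysate activity divided by abundance, including fragments likely to hold the complete catalytic domain.

The strongest replacement decides how to spend the budget. If it rescues fully, the sequence is unnecessary for activity in this setting, and a scan would be better aimed at any defect you find by cycloheximide chase or co-immunoprecipitation. If nothing rescues, even at neighboring lengths, use single-helix deletions to choose a region to scan.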